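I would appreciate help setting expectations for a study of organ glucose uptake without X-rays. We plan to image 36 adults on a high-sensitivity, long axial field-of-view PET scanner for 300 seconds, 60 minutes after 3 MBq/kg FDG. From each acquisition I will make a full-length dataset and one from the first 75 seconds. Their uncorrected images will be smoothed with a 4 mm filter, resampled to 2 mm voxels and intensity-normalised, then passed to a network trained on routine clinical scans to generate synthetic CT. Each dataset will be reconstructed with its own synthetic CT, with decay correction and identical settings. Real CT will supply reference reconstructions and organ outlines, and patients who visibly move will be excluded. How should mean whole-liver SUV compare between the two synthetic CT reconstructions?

Mean whole-liver SUV should be nearly the same in both, probably within a few percent as a rough estimate, with little systematic difference.

The 75-second dataset has a quarter of the counts, so its voxel noise will be about twice as high. That would matter if it made the input so much noisier than the training images that the network misplaced the body outline or lung–liver boundary. However, a long axial field-of-view scanner is several times more sensitive than a conventional one, so 75 seconds should give counts broadly comparable to a routine clinical scan. The 4 mm filter reduces noise further, and normalisation removes the difference in overall scale. The two synthetic CTs should therefore give very similar attenuation corrections.

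SUV accounts for acquisition duration and decay, and liver uptake barely changes over those few minutes. Averaging over well above 100,000 voxels within the same outline removes almost all the remaining random noise. The shorter reconstruction will look grainier, but its liver mean should closely match the full-length value.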